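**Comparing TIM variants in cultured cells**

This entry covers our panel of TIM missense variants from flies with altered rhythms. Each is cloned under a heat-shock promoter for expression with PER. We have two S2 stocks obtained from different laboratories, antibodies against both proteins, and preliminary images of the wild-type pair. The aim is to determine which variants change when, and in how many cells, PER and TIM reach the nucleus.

1. **Test each stock's import capacity before comparing variants.** Immunoblot for importin α1, and pilot wild-type PER and TIM with either importin α1 or empty vector. Earlier or fuller entry with importin means capacity is limiting. This step matters most: importin binds TIM, which carries PER, so a shortage can leave about half the cells cytoplasmic and make different variants look alike. Evidence for subline differences is limited, so rely on your pilot.

2. **Use three plasmids if capacity is limiting or untested.** Combine inducible PER, inducible TIM and a fixed amount of constitutive importin α1. It must be full length, because removing the importin-β-binding domain impairs import despite tighter TIM binding.

3. **Keep matched wells without added importin.** An excess might conceal a mild defect.

4. **Include controls to confirm that entry runs through TIM.** PER plus importin should remain cytoplasmic. TIM plus importin should stain uniformly in up to half of cells. Mutating TIM's nuclear localization signal should exclude both proteins despite supplementation.

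5. **Induce and sample early.** About two days after transfection, heat-shock at 37°C for 30 minutes. Fix at 0, 1, 2, 3, 4, 6 and 8 hours, since supplemented entry may start before two hours.

6. **Blind-score at least 100 cells per condition.** Separate nuclear from uniform staining, because pooling hides partial entry. Compare onset and plateau within one stock so that subline differences do not pass for variant effects.

7. **Verify dependence in efficient stocks.** These may need no supplement. Importin α1 knockdown should leave PER and TIM cytoplasmic while CLOCK stays nuclear, showing that import has not failed generally.

8. **Limit your conclusions.** If importin shortens the lag, report that import capacity contributes. Without that test, say slow, partial entry may reflect low importin α1, which does not appear to limit period in flies. A real timing step remains possible, since phosphorylation regulates entry and efficient cells can lag five to six hours. Confirm clock claims in pacemaker neurons.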